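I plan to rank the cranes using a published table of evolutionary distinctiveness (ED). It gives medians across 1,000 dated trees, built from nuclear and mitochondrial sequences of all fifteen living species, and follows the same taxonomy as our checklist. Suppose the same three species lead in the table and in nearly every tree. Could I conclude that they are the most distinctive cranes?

Most people would worry about uncertain branching, but a trio that leads in nearly every tree has survived that test.

My question about any borrowed table is whether some entries were estimated from other entries. Such estimates tend to resemble their sources, whatever the truth about the cases they stand for. In ED tables, this can happen when species absent from the tree are given imputed scores. Genus or family means can run about 40% high, while sharing out relatives' ED can run a third to a half low, enough to change a shortlist. Labs' results vary, so tables with such entries need checking by recalculation.

That problem requires a missing species, however, and you have none. All fifteen cranes were sequenced, so each score comes from that bird's own path through the same trees. Rank the medians as published, and report your three as the most distinctive cranes under that taxonomy.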